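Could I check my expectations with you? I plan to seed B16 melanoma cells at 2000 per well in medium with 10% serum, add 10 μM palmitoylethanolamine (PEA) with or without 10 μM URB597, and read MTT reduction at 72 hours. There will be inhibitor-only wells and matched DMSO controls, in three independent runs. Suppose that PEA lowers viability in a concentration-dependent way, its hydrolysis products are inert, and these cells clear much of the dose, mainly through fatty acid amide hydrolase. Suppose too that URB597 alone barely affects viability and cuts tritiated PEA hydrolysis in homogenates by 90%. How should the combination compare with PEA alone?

Let's follow a PEA molecule into the well. It binds serum albumin, exchanges into a B16 membrane and reaches fatty acid amide hydrolase on the internal membranes, where it becomes inert products. With only 2000 cells, clearance starts slowly, but it speeds up as they multiply, and we are given that much of the dose is eventually lost. Cells receiving PEA alone therefore experience a fading exposure.

Now we follow URB597. Could it work in a homogenate yet miss the enzyme in a living cell? It has to escape serum binding and cross a membrane, but it is small, uncharged and lipophilic, and it inhibits at nanomolar concentrations. Even if only 1% of our 10 μM were available, we would have roughly 100 nM. It also carbamylates the active-site serine, so inhibition accumulates, probably within minutes to an hour, before much PEA has gone. Access would have to be extraordinarily poor to change our answer, and nothing here suggests that.

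What about day three, when some inhibitor has decomposed and the cells have made new enzyme? Modified enzyme stays inactive, and the large starting excess leaves room for considerable decay. Some late recovery could trim the effect, but the cells would already have spent much of the experiment with more PEA. When we add MTT, the signal reflects that accumulated history of growth and death, so the enzyme need not still be fully blocked.

We should therefore expect the combination to give lower MTT reduction than PEA alone, with inhibitor-only wells close to the DMSO controls. URB597 preserves the active compound, and greater exposure lowers viability further. The size of the gain depends on the slope of the PEA concentration-response curve, so we cannot derive it from the 90% inhibition, but the direction is clear and the plan can go ahead as written.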